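The annotation of a metagenome-assembled genome (MAG) can list a single copy of a gene while an additional matching fragment sits unannotated at a contig end. This happens with mcrA in ANME-1 archaea. In affected MAGs, the annotation shows only a truncated mcrA flanked by XerC/XerD-type integrase genes, with mcrB and mcrG usually at the end of another contig. Yet the raw DNA beside mcrBG holds an additional mcrA fragment, probably skipped by the gene caller because the contig ends inside it. Trusting the annotation, or assuming that assembly simply split one operon, risks undercounting copies and choosing the truncated gene as the operon's subunit. Whenever you count, map or select genes from a draft genome, a short gene separated from its usual partners should alert you.

1. Inspect the annotated gene's length and neighbors. In one species, the truncated mcrA is about 1.4 kb, against about 1.7 kb for the full-length gene. Flanking integrase genes are its recurring signature across MAGs.

2. Search the raw DNA between mcrBG and the contig end for mcrA. This is a workable way to recover missed fragments, which are absent from the predicted proteins. Try a six-frame translated search or nucleotide alignment against a full-length mcrA first.

3. Align any fragment and the short gene to that reference. Pieces that cover the same positions but have different neighbors point to two loci, whereas complementary pieces at contig ends fit one split gene.

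4. Report two such loci as a probable full-length operon copy plus a separate truncated copy. The pieces could instead come from related strains binned together. However, the complete arrangement does occur in one species, with a full-length mcrA beside mcrBG and a highly similar truncated copy on the same scaffold.

The short copy with an overlooked fragment recurs in several other MAGs of this group. For other lineages or operons with the same warning signs, run the same search before trusting the count. If it supports two loci, report two probable copies and do not use the short gene to represent the operon. If too little sequence remains to tell, report copy number as unresolved, and try long reads or PCR across the gap if your work depends on the answer.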